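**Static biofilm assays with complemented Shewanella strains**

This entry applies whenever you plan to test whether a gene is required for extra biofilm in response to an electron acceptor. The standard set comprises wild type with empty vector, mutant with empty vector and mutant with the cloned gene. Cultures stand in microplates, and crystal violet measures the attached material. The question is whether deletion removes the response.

The usual first move is to compare empty-vector totals. In static Shewanella algae, however, empty pSRK-Km raises baseline biofilm enough to hide a roughly twofold DMSO response. Don't assume that other vectors are neutral or that they interfere.

1. Include plasmid-free wild type and mutant, and run every strain with and without acceptor. This exposes a masked response whatever its cause.
2. Photograph bottoms and rings separately before dissolving, because extraction merges them.
3. Read OD590 and compare pairs to detect vector effects. Use all totals when they agree, and otherwise score the deletion from the plasmid-free pair.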